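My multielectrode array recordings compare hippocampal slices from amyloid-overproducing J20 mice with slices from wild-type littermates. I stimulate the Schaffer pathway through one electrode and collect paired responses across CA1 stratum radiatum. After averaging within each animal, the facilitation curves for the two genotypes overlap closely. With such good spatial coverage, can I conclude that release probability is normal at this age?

No, overlapping curves leave room for altered release. Every electrode sees transmission through AMPA receptors, so averaging preserves any bias those receptors introduce.

Amyloid might desensitize receptors before you stimulate. If that removes desensitization normally caused by the first pulse, the paired-pulse ratio (PPR) shifts upward, offsetting the drop from increased release. This idea comes from applied oligomers, remains unreplicated, and may not extend to your mice. Whether desensitization reduces control PPR also varies between labs, so establish that on your array.

Most importantly, compare the genotypes with pHluorin imaging or FM1-43 unloading. These assess the terminals independently of postsynaptic receptors and deserve more weight in a disagreement. Be open to either direction: release can increase in J20 mice or with low oligomer doses, but decrease in APP/PS1 mice, in 5xFAD mice or with higher doses.

The array can supply supporting evidence:

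1. Record starting responses, then perfuse both genotypes with 100 µM cyclothiazide to prevent desensitization. Use the same solvent and exposure time.
2. Keep parallel slices free of cyclothiazide for the same duration. The drug can change release and inhibition, and you need to distinguish its effects from drift.
3. Wait 10 minutes or longer for a plateau, checking each channel for population spikes as responses grow.
4. Deliver pairs over a range of intervals that includes 25 and 50 ms.
5. Divide the average second slope by the average first slope and compare genotypes. Lower PPR alongside a larger first response at comparable stimulation favors increased release, while the converse favors a decrease.
6. In a separate set of slices, measure the change cyclothiazide produces, ΔPPR. Calculate ΔPPR(wild type) − ΔPPR(J20) and test the genotype-by-drug interaction. A positive value fits masking only if wild-type PPR actually rises.

Until then, report that you detected no PPR difference and that this does not rule out a release difference.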